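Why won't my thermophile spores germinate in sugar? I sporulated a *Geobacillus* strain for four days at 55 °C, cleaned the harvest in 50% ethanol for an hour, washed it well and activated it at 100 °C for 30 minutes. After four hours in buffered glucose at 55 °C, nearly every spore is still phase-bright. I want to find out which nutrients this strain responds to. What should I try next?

Most people would try another germinant, but your preparation is the likelier cause. In *Geobacillus* and *Parageobacillus*, the ethanol cleanup already activates spores. Boiling also works alone, but boiling after ethanol can leave sugar-triggered germination at 5% or less, even with washes in between.

Use only one treatment. Either give 50% ethanol for an hour at 25 °C followed by four water washes, or wash only in water, heat at 100 °C for 30 minutes and cool on ice. Don't omit both, because water washing alone leaves spores unresponsive.

The evidence covers few strains, so check yours. Split each of three independent preparations into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Incubate at 55 °C with and without 100 mM glucose, and score 100–150 spores at zero and four hours, counting dark and grey ones as germinated. If the single treatments respond and the combination fails, you have your explanation.

Before discarding the current batch as dead, plate some on rich agar. It may well form colonies.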